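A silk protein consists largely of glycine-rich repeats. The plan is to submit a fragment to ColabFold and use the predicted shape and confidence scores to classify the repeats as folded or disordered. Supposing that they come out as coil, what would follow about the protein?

The glycine-rich repeats are the warning, because ColabFold's MMseqs2 search leaves such regions almost unaligned. AlphaFold2 draws on aligned sequences, so its output reflects the search as well as the protein. Coil without coverage therefore cannot demonstrate disorder.

In silkworm fibroin's first repeat domain, Jackhmmer supplies hundreds of times more sequences and yields a consistent, low-confidence fold. For other silks, check by running both searches with identical prediction settings, comparing depth and pLDDT per residue. Accepting a resulting fold assumes that the hits share structure beyond composition, so rerun before classifying and treat that fold as a hypothesis.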